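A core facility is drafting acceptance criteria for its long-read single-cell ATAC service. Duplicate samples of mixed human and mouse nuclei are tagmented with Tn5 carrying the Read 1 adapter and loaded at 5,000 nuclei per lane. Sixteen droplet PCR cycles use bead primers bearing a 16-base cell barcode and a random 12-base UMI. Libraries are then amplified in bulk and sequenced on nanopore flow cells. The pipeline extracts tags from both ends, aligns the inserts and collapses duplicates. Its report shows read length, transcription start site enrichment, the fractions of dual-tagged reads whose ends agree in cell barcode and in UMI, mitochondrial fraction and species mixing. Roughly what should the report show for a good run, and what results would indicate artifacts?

A chance-matching standard for UMIs only works if neither end can copy the other, so that assumption needs examining first. With one adapter, every strand has complementary ends and might form a hairpin that copies its own tag without duplicating the insert. Its frequency is beyond deduction, but limited experimental evidence indicates that matching UMIs are the majority, even after sixteen cycles. Hairpin copying remains the likely explanation.

The facility should therefore accept high agreement in both barcode and UMI, allowing for sequencing errors, and keep matched and unmatched UMI reads. To verify this, it should check that matches far exceed a shuffled background and that matched reads align once.

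Reasonable starting criteria elsewhere are inserts of several hundred bases to a few kilobases, start site enrichment above roughly four, mitochondrial reads below 20% and mixed-species barcodes below 5%. Warning signs include adapter-length reads, inserts joined to their reverse complement, frequent barcode disagreement, flat enrichment and minority-species reads in most cells.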